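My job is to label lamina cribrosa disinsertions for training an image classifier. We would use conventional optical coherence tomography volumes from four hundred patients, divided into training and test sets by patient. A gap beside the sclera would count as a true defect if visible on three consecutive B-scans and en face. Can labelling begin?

Leakage between sets doesn't worry me, since no patient contributes to both.

My criterion, however, counts agreement as proof, and tests vulnerable at the same point can be unanimously wrong. In flies, two gene-silencing or gene-cutting methods can both cause sickness although inherited null mutants are healthy, possibly because almost any insult produces that readout.

My vulnerable point is detection of a single polarization component. Birefringent scleral collagen can darken an intact laminar edge in every slice and en face, so I would overlabel, and the classifier would be rewarded for copying me.

Before labelling, I'll seek dense rescans of flagged eyes with polarization-diversity detection. I'll find each gap in the polarization-dependent reconstruction, then see whether it survives in the same slice with the two channel intensities summed. Only unshadowed survivors become positives. Anything I can't rescan gets a separate label: suspected defect, birefringence artifact not excluded.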